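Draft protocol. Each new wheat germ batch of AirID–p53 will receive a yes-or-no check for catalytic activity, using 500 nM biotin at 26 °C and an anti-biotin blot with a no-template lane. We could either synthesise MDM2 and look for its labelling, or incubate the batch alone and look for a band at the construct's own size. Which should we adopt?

Comments. The extract's own biotinylated proteins might seem troublesome, but the no-template lane identifies them.

The second option makes the signal depend on something beyond activity, and such tests can reject healthy samples. Fungal cells, for instance, can fuse yet go uncounted as colonies, probably because the products fail to grow. Unfused AirID similarly works without detectably labelling itself, unlike BioID and TurboID, and so needs a separate substrate.

That failure requires the absence of a usable target. This construct includes p53 and is known to become biotinylated, plausibly on the bait or neighbouring subunits. Adopt the second option, since MDM2 is unnecessary for this question.

1. Incubate the batch and the no-template reaction with biotin, starting with three hours.
2. Blot both with anti-biotin.
3. Pass the batch if a band appears at the fusion's size only in its lane.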